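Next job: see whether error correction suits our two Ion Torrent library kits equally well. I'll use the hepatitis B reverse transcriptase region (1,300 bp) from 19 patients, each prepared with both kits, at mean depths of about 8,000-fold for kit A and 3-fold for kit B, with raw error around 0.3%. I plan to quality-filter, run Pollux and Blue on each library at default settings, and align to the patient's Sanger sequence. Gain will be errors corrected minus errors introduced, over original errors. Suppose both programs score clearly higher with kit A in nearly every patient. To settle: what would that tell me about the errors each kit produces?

Both programs identify errors as rare k-mers against a background of frequently repeated correct ones, so the counts available matter. At 8,000-fold depth, kit A supplies about 10 million bases and 31,000 errors per library. Correct k-mers appear thousands of times, while a typical erroneous one appears a few to a few tens of times, making them easy to separate.

At 3-fold depth, kit B supplies about 3,900 bases, perhaps twenty reads, containing roughly twelve errors. Correct k-mers appear only about two or three times, and often once, exactly like erroneous ones. The programs will miss errors, alter correct bases or discard reads. A single miscorrection also shifts gain by roughly eight percentage points.

This approximately 2,700-fold depth difference is enough to produce the whole result even if the kits make identical errors. Agreement across patients and programs does not help, because they all share that imbalance.

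The higher gain would therefore say essentially nothing about the errors each kit produces. Downsampling kit A to each patient's kit B depth should make its gain collapse too. A useful comparison requires resequencing kit B and matching depths at a few hundredfold or more. Meanwhile, pooled uncorrected alignments can give a rough comparison of substitution and homopolymer indel rates.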